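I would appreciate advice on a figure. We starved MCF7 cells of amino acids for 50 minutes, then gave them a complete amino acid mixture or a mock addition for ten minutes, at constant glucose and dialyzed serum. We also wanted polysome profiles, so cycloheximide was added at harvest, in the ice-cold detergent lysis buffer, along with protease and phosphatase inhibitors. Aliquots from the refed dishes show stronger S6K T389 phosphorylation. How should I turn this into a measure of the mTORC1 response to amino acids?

Use the standard ratio of phospho-T389 to total S6K, and read the increase over mock as the amino acid response.

Cycloheximide complicates that reading when living cells are incubated with it. They go on degrading proteins that they can no longer replace, and may lose NPRL2, the GATOR1 subunit that helps keep mTORC1 off during starvation. Phosphorylation could then rise partly because a restraint has gone. Your cells first met the drug as they were being broken open in the cold, after the stimulation was over. It had no opportunity to deplete NPRL2 while the signal developed, so you need neither an NPRL2 time course nor a repeat without it.

Take the blot aliquots from the lysate before it goes onto the gradients, load equal protein, and use exposures within the linear range. Calculate the background-corrected ratio for each dish, pair each refed sample with its mock from the same day, and show all biological replicates. List the buffer ingredients in your methods as you normally would.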